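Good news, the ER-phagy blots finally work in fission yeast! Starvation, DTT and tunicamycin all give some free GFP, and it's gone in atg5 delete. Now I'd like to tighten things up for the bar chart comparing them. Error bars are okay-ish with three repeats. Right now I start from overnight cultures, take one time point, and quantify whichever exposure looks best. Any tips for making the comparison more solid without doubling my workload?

First, label the chart as reporter cleavage, because blots can underestimate DTT's effect, possibly enough to reverse its ranking against starvation. The likely, though unproven, reason is that DTT inhibits the vacuolar proteolysis that releases GFP. Your atg5 deletion shows specificity but can't reveal this bias.

To rank ER-phagy itself, image the same cultures with a vacuole marker such as Cpy1-mCherry, since uncleaved GFP still fluoresces. Compare background-corrected vacuolar over whole-cell GFP, minus the untreated value. This ratio is unvalidated and pH-sensitive, so if the ranking matters, also count autophagosomes enclosing membrane rings per cell by electron microscopy in fusion-defective fsc1Δ.

For the blots, matched log-phase cultures and a fixed exposure rule will help most.

1. Dilute the overnight culture and allow at least two doublings to an OD600 of about 0.5, since cells nearing stationary phase respond variably. Inoculating lightly the evening before achieves this without lengthening your day.
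2. Split that one culture across all treatments, using the same base medium. Include an untreated sample and a DMSO control for tunicamycin, make DTT fresh, and wash three times in nitrogen-free EMM for starvation.
3. Run one pilot time course, say 2, 4, 8 and 24 hours, then fix the time for the repeats. The treatments may have different kinetics, so if their ranking changes, keep an early and a late point. Check viability at the latest one.
4. Harvest equal OD units, freeze the pellets and process them together. Keep each complete repeat on one gel so that blot differences don't become treatment differences.
5. Capture an exposure series and always use the longest with no saturated bands of interest. A single twofold dilution series of your strongest sample will check linearity.
6. Calculate free GFP divided by free GFP plus full-length fusion, using the same exposure and background method. This largely corrects for loading and is steadier than fold change over a barely visible control band. Watch the total too, since ER stress can change reporter expression.
7. Use three or four repeats from separate colonies on different days, deciding the number beforehand. Show individual points with the mean and SD, and use ANOVA with repeat as a blocking factor, followed by Tukey's test.

To save lanes, run the full atg5 set only once. Requantify your existing raw images now, too, as that alone may tighten the bars, but don't pool them with the new protocol.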